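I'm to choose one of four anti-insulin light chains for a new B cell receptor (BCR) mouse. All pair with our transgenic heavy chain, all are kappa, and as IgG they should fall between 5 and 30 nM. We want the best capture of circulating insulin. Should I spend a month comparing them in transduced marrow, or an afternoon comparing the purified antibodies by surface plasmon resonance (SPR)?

The afternoon's work would measure one form of the molecule, while the mouse will depend on another. A ranking survives such a move only if the move treats the candidates roughly alike, and close competitors leave little room for exceptions.

Here soluble IgG becomes surface IgM, and nanomolar anti-insulin clones can swap places between the two. The evidence is thin and the cause unknown, so I can't say which of mine might move. I could breed the SPR winner for a year, having discarded the receptor that holds insulin longest.

I'll take the month, since soluble affinity can misrank BCRs even with monomeric antigen and equal receptor levels. The four light chains and a nonbinding control go into IL-7-cultured marrow from RAG-deficient, heavy-chain transgenic mice. I'll gate on one narrow band of surface immunoglobulin, stained with a Fab, and titrate singly biotinylated insulin, including mouse insulin, from 0.1 nM to saturation. Then I'll time its loss in excess unlabeled insulin. The choice goes to the highest occupancy near physiological concentration, supported by half-life.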